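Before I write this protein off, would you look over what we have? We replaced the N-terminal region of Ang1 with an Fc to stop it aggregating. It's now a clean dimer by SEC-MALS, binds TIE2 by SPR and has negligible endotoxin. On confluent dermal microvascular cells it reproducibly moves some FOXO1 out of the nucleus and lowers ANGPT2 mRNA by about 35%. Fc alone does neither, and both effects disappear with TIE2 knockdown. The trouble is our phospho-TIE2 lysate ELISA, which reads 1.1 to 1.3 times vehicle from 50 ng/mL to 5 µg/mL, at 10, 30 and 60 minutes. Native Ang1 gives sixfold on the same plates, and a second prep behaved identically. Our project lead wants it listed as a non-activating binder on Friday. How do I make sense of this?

Your protein looks like a weak partial agonist, and I wouldn't list it as non-activating. FOXO1 export and lower ANGPT2 are expected consequences of TIE2 signaling through AKT, and your knockdown and Fc controls tie both to the receptor.

The ELISA fits with that. The region you removed builds the higher-order oligomers that cluster TIE2, so a dimer may activate only a small pool at cell-cell junctions, which a lysate averages with all the remaining receptor. Your readings amount to 2 to 6% of the Ang1 increase, which is hard to distinguish from noise but can be enough once amplified downstream. More ELISA doses and times are unlikely to help.

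The other question is whether the dimer itself is active, or whether a trace of larger oligomer is responsible. Less likely, it acts by displacing the cells' own Ang2. I'd do the following, starting the first two before Friday:

- Treat confluent cells for an hour with your dose range, vehicle, Fc or Ang1, then co-stain phospho-TIE2 (Tyr992) and total TIE2. Outline a few hundred junctions per condition without viewing the phospho channel, and divide background-subtracted phospho by total signal to separate activation from receptor accumulation. A consistent rise across three experiments supports agonism despite the ELISA. Sensitivity at endogenous TIE2 levels is uncertain, so check that Ang1 gives a signal that knockdown removes.

- Measure phospho-AKT at 15 and 30 minutes across your existing dose range, after 3 to 4 hours in low serum, alongside a full Ang1 titration. A lower plateau supports partial agonism. Run the ELISA and FOXO1 staining in parallel, because if an Ang1 dose that matches your FOXO1 effect also reads about 1.2-fold, you have shown that the ELISA misses this much activation.

- Test fresh SEC fractions. Activity that follows the dimer peak belongs to the dimer, while activity eluting earlier points to oligomers.

- Precluster the protein with anti-Fc at a few ratios. A rise in phospho-TIE2 would identify valency as the limitation and argue for a tetrameric or hexameric version if you need Ang1-like strength.

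- Add an excess to a submaximal dose of Ang1. A partial agonist can inhibit a full one, which would matter in vivo. ANGPT2 knockdown would separately test the displacement idea.

For Friday, I'd propose this wording: "TIE2 binder with weak, reproducible, TIE2-dependent downstream agonist activity and minimal receptor phosphorylation by lysate ELISA. Junctional activation and efficacy relative to Ang1 remain to be determined."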